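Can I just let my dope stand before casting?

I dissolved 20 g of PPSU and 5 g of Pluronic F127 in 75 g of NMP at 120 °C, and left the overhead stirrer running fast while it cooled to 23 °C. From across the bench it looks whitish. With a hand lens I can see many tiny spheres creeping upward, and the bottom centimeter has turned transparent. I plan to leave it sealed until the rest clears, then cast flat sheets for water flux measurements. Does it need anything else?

Whiteness like this develops when a fast stirrer folds air into a viscous liquid. The bubbles scatter light, and as they rise, the flask clears from the bottom upward.

These ingredients can also turn cloudy through liquid phase separation. That happens at 20 wt.% PPSU with 10–15 wt.% F127, where the mixture has two phases all the way from 20 °C to the boiling point of NMP. Warm holds cannot fix such a dope. It needs cooling to about −16 °C and a return to no more than room temperature, after which it demixes slowly enough to be cast clear.

Your recipe, though, has 5 g of F127 in 100 g, or 5 wt.%. That is about half the miscibility limit at 25 °C for your PPSU concentration, so your liquid is already a single phase on the bench. Chilling would gain you nothing, and it would gel the dope near 5 °C, holding the bubbles in place.

Go ahead with your plan. Keep moisture out, wait until the lens shows no bubbles, and cast as you normally would.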